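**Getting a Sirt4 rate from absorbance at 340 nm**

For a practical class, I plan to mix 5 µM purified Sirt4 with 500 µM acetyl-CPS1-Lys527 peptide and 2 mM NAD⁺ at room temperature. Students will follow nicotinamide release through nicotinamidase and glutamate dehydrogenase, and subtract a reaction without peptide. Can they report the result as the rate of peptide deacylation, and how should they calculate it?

Yes, they can count one deacetylated peptide per nicotinamide after subtracting the blank.

The case that calls for more work is Sirt4 with the hydroxymethylglutaryl version of this peptide, where nicotinamide release comes out two to three times as high as deacylation by mass spectrometry. Your peptide carries an acetyl group, and for that substrate the two measurements agree. The ordinary procedure applies.

1. Prepare the coupling mixture with nicotinamidase, glutamate dehydrogenase, α-ketoglutarate and NADPH. Keep the coupling enzymes in excess so that Sirt4 sets the rate.
2. Set up the sample and blank with the same Sirt4 and NAD⁺ concentrations, and let both reach room temperature.
3. Start the sample with peptide, and give the blank an equal volume of the peptide's solvent.
4. Record absorbance at 340 nm for up to 60 minutes. Fit the straight portion of each trace, leaving out any initial lag.
5. Subtract the blank's rate of decrease from the sample's. This removes background NAD⁺ breakdown and NADPH loss.
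6. Divide by the path length and by NADPH's extinction coefficient, 6,220 M⁻¹ cm⁻¹. One NADPH is oxidized per nicotinamide, so this gives the release rate, which here is also the deacetylation rate.
7. Divide by the Sirt4 concentration to get turnover per enzyme.

For a practice calculation, suppose the corrected absorbance falls by 0.0031 per minute in a 1 cm cuvette. That corresponds to about 0.5 µM peptide per minute, or 0.1 per minute per enzyme at 5 µM Sirt4. In a microplate, students should use the actual path length of the filled well.

Run the class as planned, and have them report the blank-corrected rate as deacetylation.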